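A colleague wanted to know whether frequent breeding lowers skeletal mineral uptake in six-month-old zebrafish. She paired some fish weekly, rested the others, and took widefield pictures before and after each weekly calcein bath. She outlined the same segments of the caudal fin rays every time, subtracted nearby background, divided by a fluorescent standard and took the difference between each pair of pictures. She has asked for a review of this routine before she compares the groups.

Her routine is sound. Repeated calcein imaging of breeding adults does go wrong where breeding tubercles cover the bone, as on the lower jaw and the pectoral fins of males. The dead keratin caps absorb dye, can be lost within a day after spawning, and stain again only after one to two weeks. At those sites, the tubercles have to be excluded by depth or position, or skin renewal will pass for a change in bone.

She measured caudal rays, however, which lie away from those tubercle fields. Shedding cannot add or remove signal within her outlines, and confocal masking would remove no cap fluorescence. She should finish the analysis as planned.

First, she should verify that dye concentration, bath time, rinsing and camera settings matched across sessions, and that no ray is saturated. Next, with group labels hidden, she should check that each outline covers the same ray and segment, counted from the fin base. Consistent placement matters most here, because growing tips take up more dye than mature segments. Any torn or regenerating fins should be handled by the same rule in both groups.

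Her background regions should lie in tissue between the rays, clear of their glow. For every picture she then calculates F = (mean ray intensity − mean background) / mean standard intensity. That week's uptake is F after the bath minus F before it. Using a fresh prestaining picture each week accounts for label retained from earlier baths.

Finally, she should plot each animal's series and compare bred with rested fish in a repeated-measures analysis that allows for sex and shared tanks. Several rays from one fish count as one animal. She can report any difference as a difference in calcein uptake by the caudal rays.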